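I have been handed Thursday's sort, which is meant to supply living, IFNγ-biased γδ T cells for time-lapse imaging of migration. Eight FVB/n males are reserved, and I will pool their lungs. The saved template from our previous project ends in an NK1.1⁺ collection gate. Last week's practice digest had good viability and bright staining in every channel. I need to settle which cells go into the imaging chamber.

If I simply ran the template, I would probably film IL-17-biased cells and label them IFNγ-biased. That gate suits C57BL/6J, where NK1.1 is higher on the CD27⁺ subset. FVB/n has the opposite pattern, with more NK1.1 on CD27⁻ cells, particularly the abundant lung Vγ6⁺ population. Bright staining cannot tell me which subset I have.

I will redraw the gates as live singlet lymphocytes, then CD45⁺ CD3⁺ TCRδ⁺, then CD27⁺, taking the cutoff from a fluorescence-minus-one tube. CD27⁻ cells get their own chamber for comparison. Eight lungs should give around 40,000 γδ cells, mostly CD27⁻, so I cannot afford an additional NK1.1 requirement that has no proven benefit and could favor stray Vγ6⁺ cells.

Support for this strain difference is still modest, and CD27 only enriches. Before Thursday, I will therefore plot NK1.1 against CD27 and look for CD3-bright, PD-1-high contaminants in my gate. I will also treat leftovers of both fractions with PMA, ionomycin and brefeldin A for three hours and stain for IFNγ and IL-17A.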